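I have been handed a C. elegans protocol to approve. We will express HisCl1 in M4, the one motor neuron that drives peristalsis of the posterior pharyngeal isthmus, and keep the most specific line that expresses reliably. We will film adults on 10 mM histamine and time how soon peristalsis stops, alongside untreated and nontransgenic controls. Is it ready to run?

This shuts down one part and watches a downstream output, so I should ask whether anything could substitute for that part. A protein can bind DNA almost normally after losing a methyl group that it recognises there, probably by recovering the energy elsewhere. Likewise, selective silencing of AIA can leave learning intact, probably because other neurons take over. That job needs a broad line, followed by HisCl1 knockdown in AIA.

Such masking requires a second route, however, and this movement depends on a single motor neuron. With M4 silent, no partner will keep normal peristalsis going. Expression in additional cells would only blur the interpretation. I'll approve the most specific reliable line and run the time course with the controls as written.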